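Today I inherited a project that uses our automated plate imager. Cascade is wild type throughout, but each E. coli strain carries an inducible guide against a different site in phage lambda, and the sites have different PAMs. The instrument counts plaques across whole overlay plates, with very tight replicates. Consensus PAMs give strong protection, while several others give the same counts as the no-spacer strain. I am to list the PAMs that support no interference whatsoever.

The imager counts precisely, but each plaque still grows through many infection cycles, which probably lets phage outrun a weak defence. A poor PAM could therefore look like a useless one. I need transformation, where the outcome depends on a plasmid establishing in a single cell.

For each guide, I will clone its protospacer and PAM into a compatible vector and build a matching escape version with a first-position seed mismatch. Complexes must be waiting when DNA arrives, so I will induce before making cells competent. Three independent batches will each receive about 10 ng of empty, target and escape plasmid in separate electroporations, alongside consensus and no-spacer controls.

From colonies per microgram, I will calculate I = log10(empty/target) within each batch and subtract the no-spacer value. The consensus should give roughly 2, and escape plasmids should match the empty vector. Any reproducible, target-specific reduction keeps a PAM off my list. It goes on only if its confidence interval includes zero and excludes about 0.5. That margin is unvalidated, so I will repeat borderline cases.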